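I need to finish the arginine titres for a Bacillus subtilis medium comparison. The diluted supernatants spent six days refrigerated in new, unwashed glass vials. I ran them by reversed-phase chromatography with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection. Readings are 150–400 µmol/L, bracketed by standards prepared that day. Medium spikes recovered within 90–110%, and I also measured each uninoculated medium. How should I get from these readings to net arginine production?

A hasty answer would subtract a storage blank or discard your run because of the glass, and either would be a mistake here. The vial problem arises in anion-exchange chromatography with pulsed amperometric detection, where arginine is barely retained. Unwashed glass adds an overlapping early peak that grows over days to the equivalent of a few micromoles per litre, and stored water blanks are needed to measure it.

Your ion-pairing reversed-phase gradient retains arginine and separates it from those early peaks, so that bias is negligible. Your readings are also far above this separation's quantification limit of about 10 µmol/L.

Go ahead with the usual calculation. Read each concentration from that day's calibration curve and multiply it by the dilution factor. Do the same for the matching uninoculated medium, since complex media can contain real arginine. Subtract that starting concentration from the final titre to obtain net production, allowing for any change in culture volume. Report the mean and spread across replicate cultures. There is no need to repeat the run in different vials.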